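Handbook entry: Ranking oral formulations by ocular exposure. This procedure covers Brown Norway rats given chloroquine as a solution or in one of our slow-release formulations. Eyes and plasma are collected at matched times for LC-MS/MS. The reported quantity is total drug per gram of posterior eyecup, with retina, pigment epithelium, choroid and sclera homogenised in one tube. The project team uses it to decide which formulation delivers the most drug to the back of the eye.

Use ordinary fresh dissection. Brief formalin fixation is useful when retina must be reported separately, since specks of drug-laden pigment can greatly inflate its value. Here all the layers share a tube, so pigment passing between them cannot change the total.

1. Enucleate promptly after euthanasia and keep the eye cold, to limit postmortem changes.
2. Trim away muscle, fat and optic nerve, because they would add unrelated tissue to the weight.
3. Cut around the limbus and remove the cornea, lens and all of the iris-ciliary body. Ciliary remnants contain melanin-bound chloroquine and would raise the result.
4. Clear the vitreous, blot consistently and weigh the complete eyecup, since adhering fluid distorts the concentration.
5. Homogenise and extract with a solvent checked for recovery from melanin. Chloroquine binds strongly, and a neutral solvent may leave much of it in the pellet.
6. Divide the drug amount by tissue weight and compare formulations at matched times. Label the values as posterior eyecup, so that nobody mistakes them for retinal concentrations.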